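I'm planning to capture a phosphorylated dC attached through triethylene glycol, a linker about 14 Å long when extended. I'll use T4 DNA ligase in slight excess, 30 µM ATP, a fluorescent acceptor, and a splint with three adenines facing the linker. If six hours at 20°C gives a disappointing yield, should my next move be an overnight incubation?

First ask whether your flexible part can cover the distance imposed on it. Anything rigid between two anchor points fixes their separation, and waiting does little for a link that falls well short.

Your linker's typical span is about 0.79 times its extended length, or 11 Å, while three stacked bases span 23 Å. Three adenines already hinder the longer hexaethylene glycol, probably by staying stacked, so I suspect that your substrate would sit mostly unreacted and look defective.

Try new splints next. Unpaired bases have to fit the linker or loop out, and thymidines seem better at looping. Two bases suit hexaethylene glycol, but your nearest match is one, at 13 Å. Since that is an extrapolation, compare one, two and three thymidines, plus a single adenine, which can win at that length. Run time courses on a denaturing gel and keep the fastest.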